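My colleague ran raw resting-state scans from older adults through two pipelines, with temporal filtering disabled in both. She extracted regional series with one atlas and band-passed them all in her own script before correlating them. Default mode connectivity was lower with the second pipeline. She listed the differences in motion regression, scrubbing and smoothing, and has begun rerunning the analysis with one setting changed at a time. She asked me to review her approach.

Her approach is sound. When series arrive already prepared by someone else, a "filtered" label can conceal a step that never ran, so one compares variants and power spectra before trusting the documentation. Here she started from raw scans and applied the same filter to both sets herself, which means filtering is already matched. She should continue with the reruns, convert correlations with z = arctanh(r), and record how far each change moves the within-subject default mode gap. Any setting she has not yet varied remains an untested explanation.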